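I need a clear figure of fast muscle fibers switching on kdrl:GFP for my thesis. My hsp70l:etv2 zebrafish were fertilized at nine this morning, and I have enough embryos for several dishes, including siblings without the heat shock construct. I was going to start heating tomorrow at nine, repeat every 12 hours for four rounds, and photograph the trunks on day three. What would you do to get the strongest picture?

Give your main dish just one shock, for 30 minutes at 38.5°C at 24 hours, and then leave it until imaging. Expect robust ectopic GFP that way and essentially none from four rounds. Etv2 is normally short-lived in development, and driving it repeatedly can extinguish even its own target's reporter, dimming normal vessels too.

The evidence is qualitative, so run two-shock and four-shock dishes alongside, with equally heated siblings, and photograph everything at 72 hours. If you later use human cultures, also test several continuous days, with and without withdrawal, because they can convert under sustained induction.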